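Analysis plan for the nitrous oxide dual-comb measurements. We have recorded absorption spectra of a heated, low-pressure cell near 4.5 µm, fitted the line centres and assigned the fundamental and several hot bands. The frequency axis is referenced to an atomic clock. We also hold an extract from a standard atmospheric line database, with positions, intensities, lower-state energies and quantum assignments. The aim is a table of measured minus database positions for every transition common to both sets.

A table made by merging straight on quantum numbers would subtract the positions of different transitions wherever a database branch letter is wrong. Such a record can have a sound position, intensity and lower state, yet imply the wrong upper J. The false residual is about 2BJ, with B the rotational constant, or roughly 25 cm⁻¹ at J = 30. An accurate comb offers no protection, and clipping outliers would discard good lines along with real discrepancies. This fault is documented for only one isotopologue of a different molecule in one release, so we will first measure its rate here.

1. We will follow each record's reference code to its parent list, note whether the position is empirical or calculated, and set aside incomplete assignments.

2. We will pair database and parent records without using branch, upper J or upper parity. This is the decisive step. A pair must share its lower-state assignment exactly and agree within 0.005 cm⁻¹ and a factor of two in intensity, after conversion to the same temperature and abundance. We will halve and double the tolerances to confirm that pairs are unique and stable.

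3. We will tally lines whose upper labels agree, lines whose labels differ, and lines without a partner. If mislabelling is negligible, we will use the labels as supplied.

4. For each conflict, or where no parent is available, we will test E″ + ν against trusted, allowed levels with J′ = J″ − 1, J″ and J″ + 1. After reading raw records to exclude a parser fault, we will store the corrected branch and e/f parity beside the originals.

5. We will then merge with the comb measurements on corrected labels, imposing no wavenumber window. Relabellings, position differences and unmatched lines will be reported separately.

6. We will plot absolute residuals logarithmically against wavenumber before and after repair, distinguishing strong from weak lines. Label errors should vanish from both classes. Purely calculated positions that remain discrepant will be flagged for replacement and excluded from empirical averages.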